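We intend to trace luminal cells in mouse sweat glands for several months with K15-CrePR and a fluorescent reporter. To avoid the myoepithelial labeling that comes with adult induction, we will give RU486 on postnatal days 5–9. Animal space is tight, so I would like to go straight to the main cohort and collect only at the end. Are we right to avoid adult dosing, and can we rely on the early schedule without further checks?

Yes, avoid adult dosing, because it labels both layers. You still need to check the early schedule. Its reported luminal restriction comes from LacZ at day 22, and the outcome is not consistent across laboratories. An endpoint alone could not tell you whether labeled myoepithelial cells were luminal descendants or had been marked from the start.

Spend a little space on a pilot with your chosen reporter and dose, keeping vehicle controls in their own cages. At day 22, co-stain K8 with p63 or smooth muscle actin and tally labeled cells in each layer. Passing requires good luminal coverage and next to no label in myoepithelial cells or controls.

If it fails while controls stay clean, retest at another dose or change drivers. If controls carry label, swap the reporter or driver and repeat.

After a pass, give no additional drug. Whether the restriction persists is still an open question, so age vehicle animals too and stain both groups at the end. Give your first available cages to the pilot.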